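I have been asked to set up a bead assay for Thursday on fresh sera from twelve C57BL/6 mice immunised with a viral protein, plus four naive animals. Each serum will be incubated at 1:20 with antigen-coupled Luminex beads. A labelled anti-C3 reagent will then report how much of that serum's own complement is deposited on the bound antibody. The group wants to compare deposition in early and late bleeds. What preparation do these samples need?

Mouse serum on beads at 1:20, with early bleeds included, makes me think of the water bath. When a labelled secondary is used to measure bound IgM or IgG in this system, active complement lowers the signal roughly two- to tenfold. Weak IgM can look negative, and diluting doesn't bring it back. For that job I would heat at 56°C for 30 minutes and read at 1:20 against heated negatives. Since results differ between labs, I would also check that against our usual preparation.

But what is my detection reagent looking at here? It recognises C3, and the C3 has to be deposited by the sample's own complement. That activity is the quantity I have been asked for. Heating would destroy it, and a serum capable of plenty of deposition would appear to have little or none.

So the ordinary handling for a deposition assay is right. I will thaw the aliquots on ice, treat the naive sera exactly like the immune ones, and run all sixteen unheated on Thursday.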